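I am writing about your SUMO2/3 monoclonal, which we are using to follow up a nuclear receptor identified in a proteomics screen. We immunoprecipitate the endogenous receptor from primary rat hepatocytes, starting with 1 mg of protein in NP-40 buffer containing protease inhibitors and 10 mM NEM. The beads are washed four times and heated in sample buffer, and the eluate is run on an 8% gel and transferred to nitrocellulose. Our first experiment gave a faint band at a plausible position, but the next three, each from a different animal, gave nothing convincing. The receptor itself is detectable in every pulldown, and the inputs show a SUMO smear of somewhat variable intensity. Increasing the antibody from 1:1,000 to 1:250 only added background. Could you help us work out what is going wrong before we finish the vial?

Most likely, the small SUMOylated fraction is being lost during native lysis. The variable input smear suggests that some SUMO protease activity survives your NEM.

Lyse the cells directly in 1% SDS with 20 mM freshly dissolved NEM and no DTT. Heat at 95°C for ten minutes, sonicate, and dilute tenfold into NP-40 buffer with NEM. Use 3 to 5 mg per IP, checking first that your receptor antibody captures denatured protein. Return to 1:1,000 and include an IgG control.

Modification may also depend on ligand, so compare treated and untreated cells from one animal.

If inputs become consistently strong but the IP remains blank, enrich SUMO2/3 conjugates with an affinity resin and blot for the receptor, looking about 15 to 20 kDa above its usual position. This also spares your vial.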